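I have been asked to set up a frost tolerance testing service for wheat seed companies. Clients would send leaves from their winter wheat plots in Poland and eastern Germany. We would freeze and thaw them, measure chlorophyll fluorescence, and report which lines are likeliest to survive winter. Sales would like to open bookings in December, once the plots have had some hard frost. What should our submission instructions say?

The instructions must fix the collection date. Hard frost is no starting signal, since December and January leaves mostly say little about survival even after it. We would risk telling clients to scrap hardy lines. February leaves predict better, though I should promise only moderate to strong agreement, with correlations of roughly 0.4 to 0.8. Nor can I certify an early batch from how its fluorescence indices correlate with one another, which is an inconsistent guide. We will take bookings in December but accept only leaves cut in mid to late February.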